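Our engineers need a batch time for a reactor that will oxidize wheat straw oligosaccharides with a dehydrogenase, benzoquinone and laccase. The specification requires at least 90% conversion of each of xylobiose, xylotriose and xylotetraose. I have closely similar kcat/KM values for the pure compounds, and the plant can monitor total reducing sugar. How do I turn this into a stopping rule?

The standard route is to divide the rate among sugars in proportion to kcat/KM times concentration, which here means stopping at 90% overall conversion. However, separately measured constants can underestimate a preference for long chains, leaving xylobiose below specification while the total looks fine.

Base the rule on triplicate bench runs with your actual feed, enzyme loading and acceptor system. Sample from early conversion through to the end, measuring every sugar and acid by hydrophilic interaction chromatography alongside total reducing sugar. Confirm that each chain length's molar total is conserved, because hydrolases would distort the picture.

From partly converted samples, obtain S = ln(1 − fA)/ln(1 − fB), where f is fractional conversion, A is a longer sugar and B is xylobiose. If S were three, only about half the xylobiose would be oxidized when A reached 90%. Don't borrow that figure, since the evidence covers just one enzyme and is largely semi-quantitative. If your S drifts, test added acids before modeling it as constant. Set the batch time, and the matching reducing sugar reading, where the slowest component passes 90%.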